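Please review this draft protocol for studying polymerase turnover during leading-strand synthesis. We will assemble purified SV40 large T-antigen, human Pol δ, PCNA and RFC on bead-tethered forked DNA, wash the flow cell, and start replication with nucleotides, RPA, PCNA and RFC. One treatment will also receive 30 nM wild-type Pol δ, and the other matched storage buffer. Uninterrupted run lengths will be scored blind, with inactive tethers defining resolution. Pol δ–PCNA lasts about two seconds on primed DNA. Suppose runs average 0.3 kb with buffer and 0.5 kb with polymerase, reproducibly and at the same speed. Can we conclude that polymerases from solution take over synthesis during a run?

Longer runs with free polymerase suggest replacement if the washed forks carry one polymerase and the added protein can only help by synthesizing DNA. I need to see whether that holds here.

T-antigen moves at a few base pairs per second, so 0.3 kb takes on the order of a minute or more. That is far beyond the two-second Pol δ–PCNA lifetime, and the polymerase has also survived a wash. Assuming the wash is effective, something else retains or stabilizes it, plausibly T-antigen. I therefore can't use the two seconds to argue that the original polymerase must have left. It could release the primer and rebind repeatedly while staying at the fork.

Matched buffer and blind scoring dispose of buffer effects and scoring bias, and equal speeds exclude faster synthesis over the same lifetime. Inactive tethers tell me which pauses I can see, but at this speed a replacement taking seconds would cost only a few nucleotides and be invisible. An uninterrupted run could thus involve one polymerase or several.

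What else could 30 nM Pol δ do? A hexameric helicase potentially offers several binding sites, and an additional polymerase could stabilize the helicase or the resident enzyme without ever touching the primer. That would give longer runs at the same speed, just as takeover would. Wild-type protein supplies binding and catalysis together, so repeating this comparison can't separate them.

I would add a 30 nM arm with catalytically inactive Pol δ, verified to bind PCNA and DNA normally. If it also lengthens runs, the benefit needs no synthesis by the newcomer. If it shortens them below the buffer value while wild type lengthens them, incoming polymerases are reaching the primer, and takeover is well supported.

As drafted, the experiment shows that free Pol δ lengthens runs. Takeover is plausible, but I wouldn't conclude it without the inactive arm.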